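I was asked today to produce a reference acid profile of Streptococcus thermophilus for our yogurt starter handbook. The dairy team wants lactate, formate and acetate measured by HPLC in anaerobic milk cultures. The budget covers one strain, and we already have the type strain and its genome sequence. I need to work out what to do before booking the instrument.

My one strain will speak for the species, so I need proof that its pathways work. Gardnerella vaginalis is my warning. Its type strain, ATCC 14018, has a premature stop in the pyruvate formate-lyase gene and yields no detectable formate, while UPII 315-A and other Gardnerella secrete this food for another vaginal anaerobe.

Our strain may be fine. I will list each acid's enzymes, compare their genes with other S. thermophilus genomes for stops, frameshifts and truncations, and assay triplicate cultures against uninoculated milk. Type status will only settle a tie.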